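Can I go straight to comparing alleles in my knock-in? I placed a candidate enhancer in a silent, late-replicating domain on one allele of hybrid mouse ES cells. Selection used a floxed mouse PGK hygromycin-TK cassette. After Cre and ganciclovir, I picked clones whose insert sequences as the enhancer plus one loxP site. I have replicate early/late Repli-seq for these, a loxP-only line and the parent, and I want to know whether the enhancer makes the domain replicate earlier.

Yes, go ahead. The marker is a concern when it stays in the genome, because mouse PGK can itself make a late domain replicate earlier. A retained marker should therefore default to human PGK with a short transcript. Your sequencing shows that Cre removed the cassette, so its promoter is no longer there to act.

Calculate log2(early/late) per allele in 50-kb bins, take edited minus homolog, and subtract the same difference in the parent. An advance beyond replicate variation that the loxP-only line lacks can be credited to your enhancer insert.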